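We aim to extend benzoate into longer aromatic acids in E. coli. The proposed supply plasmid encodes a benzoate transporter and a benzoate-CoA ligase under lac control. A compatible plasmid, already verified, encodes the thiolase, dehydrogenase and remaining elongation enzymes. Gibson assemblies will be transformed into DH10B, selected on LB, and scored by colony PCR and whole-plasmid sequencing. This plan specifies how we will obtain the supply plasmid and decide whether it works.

**Design review.** Before assembly, we will flag every construct, temporary ones included, that imports and activates benzoate but cannot return the CoA. The proposed supply plasmid meets that description. Omitting IPTG and benzoate is insufficient protection, since lac control is incomplete and LB can contribute related acids. Stable thioester could accumulate until too little CoA remains for growth.

**Primary construct.** We will therefore build a four-gene plasmid, adding the thiolase and dehydrogenase in the reaction that joins transporter and ligase. This is the decision most likely to determine success. Using the host's acetyl-CoA and reducing equivalents, the added enzymes form thioesters that hydrolyze more easily. They need only keep pace with background activation. We accept the extra fragments and the duplication of genes on the elongation plasmid.

**Scoring and stopping.** A clone will count as correct only if its entire insert matches the design. We will report correct clones over clones examined. No established success rate exists from which to calculate a screening number. The two-gene version will be attempted only as a diagnostic, and repeated failure will end work on it.

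**Diagnostic comparison.** Equal portions of that transformation will be recovered and plated on rich and defined media, alongside an empty-vector control. A construct-specific improvement on defined medium would implicate medium ingredients. Neither defined medium nor tighter repression is a proven substitute for the added enzymes.

**Functional acceptance.** Survival could reflect loss of transport or activation, so both will be tested. Extracts must form benzoyl-CoA. Growth rates will be measured at 0, 1, 3 and 10 mM benzoate, with and without IPTG, against an otherwise identical strain lacking the transporter. Transporter-dependent slowing will indicate uptake, and slowing in uninduced cultures will indicate leak.

**Interpretation.** The rationale rests on qualitative cloning evidence. Unless we measure free CoA and the acids in our medium, we will describe CoA depletion as a hypothesis.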